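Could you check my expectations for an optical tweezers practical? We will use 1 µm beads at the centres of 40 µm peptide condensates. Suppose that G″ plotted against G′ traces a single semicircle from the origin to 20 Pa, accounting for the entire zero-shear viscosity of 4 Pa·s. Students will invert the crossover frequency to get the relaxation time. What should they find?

The droplet surface is the usual worry, but your beads are nearly twenty diameters from it.

Inverting the crossover does commit you to a one-process model, and a model with too few parts pushes the omitted behaviour into its estimate. In condensates, an additional fast mode with more than about a quarter of the slow mode's viscosity pulls the crossover time toward the fast time. One then has to fit two Maxwell components and report the slower.

That requires a second mode, however. A single semicircle is the signature of one Maxwell mode, and yours leaves no viscosity for another to supply.

Go ahead as planned. The relaxation time is viscosity divided by plateau modulus, so students should find a crossing near 5 rad/s and report 0.2 s.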